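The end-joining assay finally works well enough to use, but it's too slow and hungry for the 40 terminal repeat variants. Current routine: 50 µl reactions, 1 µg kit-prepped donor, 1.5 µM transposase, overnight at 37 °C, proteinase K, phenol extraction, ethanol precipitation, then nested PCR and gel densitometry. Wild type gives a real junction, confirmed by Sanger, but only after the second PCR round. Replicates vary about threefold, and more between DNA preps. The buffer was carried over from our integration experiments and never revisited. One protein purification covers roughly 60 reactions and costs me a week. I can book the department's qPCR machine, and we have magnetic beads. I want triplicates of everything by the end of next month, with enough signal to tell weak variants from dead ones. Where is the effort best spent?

Try linearising the donor first. Kit preps are mostly supercoiled, which can suppress end joining even when it helps integration, and varying amounts of nicked or broken plasmid could explain your prep effect. This may not hold for your enzyme, so cut wild type once in the backbone, clean it up, then add transposase, with equal uncut donor alongside. Cut that control after stopping the reaction so both amplify alike, and look for a first-round band.

Then spend two weeks on a qPCR readout and a buffer screen before touching the variants. The inherited buffer is your other chance of a large gain. Nested PCR with densitometry probably also causes much of your scatter.

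1. Set up the qPCR. Use a 100 to 150 bp junction amplicon with primers outside the mutated positions, and normalise to a backbone amplicon that avoids the cut site. Make standards by diluting a junction template into donor DNA, well away from your setup bench.
2. Shrink reactions to 10 µl with 200 ng donor. One purification then covers about 300 reactions, enough for optimisation and roughly 140 screening reactions. Freeze single-use aliquots.
3. Screen about 24 conditions in duplicate on wild type, using the better donor form. Start with Mg at 2, 5 and 10 mM against Mn at 1 and 5 mM, each at 50 and 150 mM salt. Then vary pH, 5% PEG, 30 versus 37 °C, and protein from 0.15 to 1.5 µM, since excess transposase can inhibit. Mn can relax specificity, so prefer Mg if it suffices, and sequence the winning product.
4. Drop the phenol and precipitation. Stop with EDTA, digest with proteinase K and clean up on beads. Heat inactivation and a 1:20 dilution may be enough if a spiked standard amplifies normally.
5. Prepare all donors in parallel, linearising them if that helped. Quantify by fluorescence and check on a gel for complete cutting or consistent supercoiling. Salt carryover could also differ between preps. Use independent preps as replicates.
6. Sample wild type at 1, 2, 4 and 16 hours, and choose a time when product is still rising.

Include wild type, no protein and an end-deleted donor on every plate. Aim for wild type at least 100-fold above background, and report negatives as below that detection limit.

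If signal remains low after two weeks, use 10 to 15 cycles of outer-primer preamplification before qPCR, treating the standards identically.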